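Organisms bring their past into an experiment, however uniform its conditions. Acinetobacter bacteria from an unshaken starter build more biofilm on glass than those from a shaken one, although both begin the assay equally dilute. Chemical signals built up beforehand probably leave them ready to stick. Use that example to assess this plan.

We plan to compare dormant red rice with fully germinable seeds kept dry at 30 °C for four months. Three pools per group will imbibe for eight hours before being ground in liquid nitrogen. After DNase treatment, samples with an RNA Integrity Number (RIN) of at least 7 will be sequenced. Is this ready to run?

Look for a difference that precedes the shared procedure.

| Role | Bacteria | Seeds |
|---|---|---|
| Earlier difference | Shaking | Warm storage |
| Apparent equaliser | Dilution | Imbibition |
| Affected measure | Biofilm | RNA integrity |

If storage leaves a mark, the quality filter will select by treatment. The analogy cannot supply the direction, and its remedy of identical prior handling would abolish this experiment.

The fact to learn is that such afterripening takes red rice from RIN 8–9 to about 6–7, probably in part by damaging RNA. Neither full germinability nor early imbibition guarantees recovery, so the cutoff could reject all three afterripened pools. Before starting, extract trial samples of both groups together, negotiate acceptance near 6, and select a single library method suitable for that quality. Record in the analysis plan that RIN is confounded with dormancy status.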